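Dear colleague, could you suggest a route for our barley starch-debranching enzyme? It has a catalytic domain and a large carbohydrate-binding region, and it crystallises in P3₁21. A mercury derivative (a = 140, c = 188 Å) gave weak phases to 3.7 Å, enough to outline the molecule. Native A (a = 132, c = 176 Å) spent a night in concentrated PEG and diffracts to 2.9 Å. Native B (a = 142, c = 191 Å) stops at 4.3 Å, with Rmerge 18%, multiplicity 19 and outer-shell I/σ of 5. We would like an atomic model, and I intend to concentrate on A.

The usual move is to average the derivative map with A, since the sharpest and least isomorphous crystal promises the most new information. However, averaging needs matching density within the mask and a nearly correct operator. A is about 6% shorter along each axis, so its domains may have moved relative to each other. One operator cannot describe that, and your map is too crude to define one per domain.

1. Rank the natives by cell difference from the derivative. B comes first at about 1.5%. An identical cell would contribute little.
2. Assess B by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1). Here 18%/√18 is about 4%, so B is usable.
3. Run density modification on the mercury map, place tentative helices and build a mask around them.
4. Make the indexing consistent, since P3₁21 allows alternatives. Run cross-crystal averaging in DMMULTI with only amplitudes and sigmas for B. Keep the molecule's starting orientation and position relative to the symmetry axes, and let the operator refine.
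5. Look for improved connectivity and new secondary structure, then assign domains and dock homologues roughly. Side chains are unlikely, and one domain may stay poor.
6. Cut out each domain's averaged density and search A with the pieces separately by molecular replacement. This lets each find its new position and avoids the errors of crude coordinates. If one searches badly, suspect an internal hinge.
7. Check weak hits geometrically. A top solution with a Z-score near 6 may be right if it adjoins the confidently placed domain.
8. Calculate phases from the combined solutions. Build fully only if both domains become interpretable, and confirm with Rfree.

The support for this sequence is narrow, and shrinkage does not prove bending. Step 5 is your test of whether B has helped.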